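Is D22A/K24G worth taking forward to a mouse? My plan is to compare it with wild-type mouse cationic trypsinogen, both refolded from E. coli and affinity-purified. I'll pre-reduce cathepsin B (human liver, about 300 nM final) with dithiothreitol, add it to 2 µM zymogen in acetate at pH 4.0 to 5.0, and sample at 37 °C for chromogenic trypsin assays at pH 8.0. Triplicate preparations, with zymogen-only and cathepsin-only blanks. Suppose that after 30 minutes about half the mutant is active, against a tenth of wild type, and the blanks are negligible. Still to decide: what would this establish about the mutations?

The negligible blanks mean that the signal needs both zymogen and cathepsin B, so neither spontaneous activation nor cathepsin acting on the chromogenic substrate explains it. Both substitutions lie in the activation peptide, which is removed, so the two zymogens should yield the same trypsin and their activities can be compared directly.

Half against a tenth is fivefold more trypsin at 30 minutes. If activation is approximately first order, the rate constants differ by roughly six- to sevenfold, since the mutant has already used up much of its substrate. That is well beyond the scatter I would expect among properly made triplicate preparations.

Does it matter that the cathepsin is human? To mislead me, the mouse enzyme would have to prefer these two sequences so differently that a fivefold advantage disappeared. The enzymes are close orthologues, with conserved catalytic machinery, occluding loop and overall substrate preferences. A difference in general activity would affect both zymogens alike, and a modest difference in preference might shift the ratio, but is very unlikely to erase it. The human enzyme is a reasonable stand-in.

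The direction also makes chemical sense. Cathepsin B accepts glycine before the cleaved bond, and D22A removes a charge from the acidic run beside it. K24G also removes the lysine that trypsin needs to cut there, so the mutant should resist autoactivation. I tested the changes together, so the gain belongs to the pair.

This would establish that D22A/K24G makes mouse cationic trypsinogen substantially more readily activated by cathepsin B in vitro, giving about five times as much trypsin in 30 minutes under these acidic conditions. It is worth taking forward to a mouse, where I can ask whether greater cathepsin B-mediated activation raises pancreatic trypsin and worsens pancreatitis.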